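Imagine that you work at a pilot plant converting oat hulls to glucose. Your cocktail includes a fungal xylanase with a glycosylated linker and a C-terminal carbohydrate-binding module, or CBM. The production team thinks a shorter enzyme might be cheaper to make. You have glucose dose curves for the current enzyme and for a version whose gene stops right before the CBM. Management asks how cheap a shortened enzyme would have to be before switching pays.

Make the bare catalytic domain and measure its dose requirement before you calculate any price. The short version you already have retains its glycosylated linker, and that remnant can handicap an enzyme on biomass. You could overvalue the CBM severalfold and reject shortening because you tested the wrong short enzyme. Laboratories do not all find this penalty, so establish whether it exists on your hulls.

Start by producing all three forms in a single host. Keep the existing endpoint for the linker-bearing form. For the bare domain, look at a model, find where the last catalytic helix finishes, and go a few residues further without entering the Ser/Thr-rich stretch. Why the spare residues? An overly close cut can lower stability, and then you would be pricing a damaged protein.

Now measure the melting temperatures. Run your comparison well below the lowest, and lengthen the bare domain if it cannot tolerate the assay. Measure molar activity on isolated xylan and on hulls, but remember that a stable protein with fine xylan activity may still carry the handicap.

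Then add each form, by moles, to an unchanging cellulase background. Cover at least a hundredfold range and crowd your points toward the low end. Use the plant's solids loading and residence time, because a CBM may matter less in a thick slurry. Interpolate the doses giving equal glucose, at several yields and with uncertainty, since flattening curves magnify small differences.

Call those doses A for full-length, B for linker-bearing and C for bare. C/A is the net benefit of the module with its linker. B/C is the remnant's effect. Your old comparison, B/A, is the two multiplied together. When B/C is near one, the old comparison holds. When it is clearly greater, present both factors and build the decision on C/A. Neither isolates the module exactly, since freeing a linker's end may change its behavior.

Finally, you can answer management. Other costs being equal, the bare domain pays when its cost per mole is less than A/C times that of the current enzyme.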